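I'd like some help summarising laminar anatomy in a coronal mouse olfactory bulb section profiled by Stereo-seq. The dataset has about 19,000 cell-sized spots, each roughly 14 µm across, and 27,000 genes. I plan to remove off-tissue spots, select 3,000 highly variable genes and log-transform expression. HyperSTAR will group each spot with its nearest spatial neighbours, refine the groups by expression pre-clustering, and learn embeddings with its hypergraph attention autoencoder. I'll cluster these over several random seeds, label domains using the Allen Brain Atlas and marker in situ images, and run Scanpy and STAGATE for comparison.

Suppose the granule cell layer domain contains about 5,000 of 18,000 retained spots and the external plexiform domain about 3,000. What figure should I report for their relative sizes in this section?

Report a ratio of about 1.7 to 1, or 5:3, for the granule cell layer relative to the external plexiform layer. They occupy about 28% and 17% of the retained spots, respectively. Because the spots are approximately equal in size, these proportions estimate their shares of the sampled tissue area.

The size of the spatial unit would matter if it approached the thickness of either layer, or if sparse counts broke the domains into scattered fragments. Here, each spot is about 14 µm across, whereas these layers are roughly one hundred to several hundred micrometres thick, so each spans many spots. Grouping nearest neighbours suppresses noise over distances that are still short by comparison. Mixed spots along the boundaries could nudge the counts, but are unlikely to alter the approximate ratio, and your seed repeats and marker comparisons would reveal gross fragmentation.

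A suitable sentence is: "In this coronal section, the granule cell layer covered approximately 1.7 times the area of the external plexiform layer (about 5,000 versus 3,000 of 18,000 retained spots)."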